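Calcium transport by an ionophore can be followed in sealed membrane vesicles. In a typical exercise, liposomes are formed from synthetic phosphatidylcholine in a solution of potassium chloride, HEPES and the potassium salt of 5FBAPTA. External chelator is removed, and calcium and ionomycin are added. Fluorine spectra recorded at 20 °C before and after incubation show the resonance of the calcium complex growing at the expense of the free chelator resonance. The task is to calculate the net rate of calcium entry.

Before converting areas into amounts, consider whether any chelator could be escaping detection. This happens in red cells, where some of the calcium complex appears to associate with protein, probably hemoglobin. Its resonance near 7.3 ppm is lost in the baseline at 20 °C, which is why such cells are washed, lysed and measured at 37 °C.

These liposomes are made from lipid and small molecules. They contain no protein to form that complex, so the ordinary two-peak calculation is appropriate.

Acquire fully relaxed spectra and integrate the free area, F, and the calcium-bound area, B. The bound fraction is f = B/(F + B). Multiply f by the concentration of trapped chelator to obtain chelated calcium per liter of internal volume. Subtract the initial value and divide by the incubation time to obtain the net rate. Run vesicles without ionomycin as a control, and confirm that the chelator has stayed inside, since any that leaks will bind external calcium. The vesicles can be measured intact at 20 °C, and no allowance for a third species should be made.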